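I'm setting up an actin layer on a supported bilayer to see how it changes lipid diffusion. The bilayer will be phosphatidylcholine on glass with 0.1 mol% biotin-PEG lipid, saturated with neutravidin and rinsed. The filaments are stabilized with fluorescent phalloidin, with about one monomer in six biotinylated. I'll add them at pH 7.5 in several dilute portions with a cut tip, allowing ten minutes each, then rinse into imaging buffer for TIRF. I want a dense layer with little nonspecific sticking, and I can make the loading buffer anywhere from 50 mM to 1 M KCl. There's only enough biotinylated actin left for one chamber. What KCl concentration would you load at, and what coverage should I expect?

At 0.1 mol% biotin lipid and about 0.7 square nanometers per lipid, the upper leaflet offers roughly 1,400 biotins per square micron. If each neutravidin takes one or two, the anchors will be about 30 to 40 nanometers apart, and mobile. Each micron of filament carries around sixty biotins, so a filament that touches down should quickly gain enough attachments to survive rinsing.

The question is whether charge prevents that first contact. Actin is negative, but phosphatidylcholine is zwitterionic, the biotin lipid is sparse, and neutravidin is only mildly negative at pH 7.5. At 50 mM KCl, the screening length is already about 1.4 nanometers, shorter than the reach of the PEG and neutravidin. I therefore see little barrier for additional salt to remove.

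High salt could help if electrostatic attraction were causing nonspecific sticking, but an intact bilayer without cationic lipid offers little of that. Bare glass defects could catch filaments, though salt wouldn't repair them. Phalloidin should prevent depolymerization during dilution, and rinsing away free neutravidin should limit bundling in solution. Nothing here justifies taking the only sample far from ordinary filament buffer.

Delivery seems more likely to limit density, because long filaments diffuse slowly. Repeated portions with ten-minute waits should let them accumulate, with diminishing gains as bound filaments gather anchors and obstruct newcomers. The cut tip will help preserve their length.

I would load at 50 mM KCl, with the usual 2 mM magnesium chloride. I expect a dense, fairly even mesh of overlapping filaments across the field, with many submicron gaps and most of the lipid physically uncovered, although diffraction will make it look fuller. My one check would be to view the first portion by TIRF to confirm attachment before adding the rest. I am fairly confident about the salt choice, but less certain of the final mesh size.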